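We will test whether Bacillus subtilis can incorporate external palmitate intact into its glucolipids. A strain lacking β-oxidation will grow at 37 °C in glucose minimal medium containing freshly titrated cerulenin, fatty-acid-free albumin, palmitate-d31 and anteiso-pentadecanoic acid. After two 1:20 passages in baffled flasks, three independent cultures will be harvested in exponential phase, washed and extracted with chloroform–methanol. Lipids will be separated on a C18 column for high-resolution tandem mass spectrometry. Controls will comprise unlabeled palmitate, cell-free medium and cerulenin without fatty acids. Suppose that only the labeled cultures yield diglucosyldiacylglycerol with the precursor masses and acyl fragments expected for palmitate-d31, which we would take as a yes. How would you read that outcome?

Deuterium in a glucolipid would not by itself prove intact incorporation, since a labeled fatty acid might be degraded and its atoms reused. Here, the strain lacks β-oxidation and cerulenin inhibits chain synthesis. Even if both blocks leaked, rebuilding would mix in hydrogen from water, NADPH and glucose-derived precursors, giving partly labeled chains. It could not plausibly recreate a sixteen-carbon chain bearing 31 deuteriums. Elongation or desaturation would also change the mass, so a precursor shift of about 31.19 per chain and an acyl anion near m/z 286.43 are highly specific.

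Free palmitate could survive washing, bound to albumin or lodged in membranes, and would give that same anion. However, it would not explain an intact diglucosyldiacylglycerol precursor that releases the labeled chain on fragmentation. An association formed in the ion source is also unlikely, because C18 separates the free acid from the glucolipid and accurate mass distinguishes an added acid from an esterified chain. Chloroform–methanol extraction should not create such esters, while the cell-free and unlabeled controls address medium contaminants and coincident native ions. Slightly earlier elution of the deuterated lipid would be normal.

The route is also biologically reasonable. Fatty acid kinase activates external palmitate for entry into phosphatidic acid, and diacylglycerol derived from phospholipids is then glucosylated. Passing through another lipid still leaves the chain intact. Cerulenin forces reliance on supplied fatty acids, so the result would not show how much incorporation occurs in untreated cells, but the question asks only whether it can happen.

The risk of a false positive is small, and the experiment should go ahead as planned. The stated outcome can be read with high confidence as showing that B. subtilis can incorporate external palmitate intact into its glucolipids under these conditions.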